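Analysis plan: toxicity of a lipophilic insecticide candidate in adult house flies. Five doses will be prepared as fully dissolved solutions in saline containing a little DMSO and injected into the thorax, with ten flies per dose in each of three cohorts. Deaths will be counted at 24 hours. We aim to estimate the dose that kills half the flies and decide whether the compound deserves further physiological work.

The vehicle will remain saline with DMSO. Vehicle choice needs extra care when a lipophilic compound is applied to the outside of an insect or dried onto a leaf. VU041, for example, can look inactive against adult Asian citrus psyllids in solvent alone, although it is over ten times more potent by contact with 0.01% Tween-80. Our doses, however, enter the thorax already in solution. They never dry on a waxy surface or have to cross one, so this concern gives us no reason to add surfactant or an extra comparison group.

Control flies will receive the same injection volume and DMSO concentration as treated flies. For each cohort, we will calculate corrected mortality as (T − C)/(1 − C), where T and C are the proportions dead among treated and control flies. We will fit mortality against log dose and report the median lethal dose with its confidence interval, vehicle and route.

The estimate will describe toxicity by injection, and we will base the decision about physiological work on it without changing the design.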